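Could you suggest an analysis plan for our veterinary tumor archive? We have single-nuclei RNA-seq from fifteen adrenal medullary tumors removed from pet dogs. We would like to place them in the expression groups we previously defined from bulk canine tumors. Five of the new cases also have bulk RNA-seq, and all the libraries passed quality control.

Build each dog's main profile from neoplastic nuclei alone, even though your groups came from whole tissue. A sum of everything reflects the piece you cut and the nuclei that survived, which may differ greatly from the sources of bulk RNA. A cortex-rich preparation could then land beside cortex-rich references regardless of its subtype.

Recognize tumor nuclei by chromaffin markers together with inferred copy-number changes. Set aside cortical, immune, stromal and diploid supporting cells, then add the remaining raw counts per dog without integrating across animals. Record the neoplastic fraction and keep a second profile containing all nuclei.

Quantile-normalize each set to your log-scale reference and correct platform offsets while protecting known genotype differences. Center the original clustering genes as in the reference, project into its fixed embedding and read the neighbors' labels. Prefer the neoplastic result when the two conflict.

This approach has had mixed results across labs and needs validation in dogs, especially if any group rests mainly on stromal or immune genes. Check which version places your five paired cases nearer their bulk partners.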